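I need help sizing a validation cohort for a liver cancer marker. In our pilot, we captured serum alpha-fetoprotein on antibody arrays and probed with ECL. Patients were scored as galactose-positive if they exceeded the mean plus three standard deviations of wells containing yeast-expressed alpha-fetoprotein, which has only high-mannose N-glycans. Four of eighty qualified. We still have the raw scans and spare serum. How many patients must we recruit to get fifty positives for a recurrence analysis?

At your present rate you would need 50 ÷ 0.05, or 1,000 patients, but don't budget on that yet. The rate depends on your yeast reference being negative. Such high-mannose protein can bind ECL, GSL-1 and EEL, with ECL and GSL-1 signals sometimes above those of galactosylated protein. True positives may be sitting in your negative group, inflating recruitment and blurring any link to recurrence.

The evidence for this is thin and conflicting, so look at your scans first and see whether the yeast wells stand well above buffer. Then rescore the pilot:

1. Run spare serum with and without β1-4-galactosidase, verifying removal independently.
2. Confirm matched capture by antibody, at inputs where signal is still increasing.
3. Check that digested wells approach buffer, and use their mean plus three standard deviations as the new threshold.
4. Count patients who are above it and whose signal falls with digestion.

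Divide that count by eighty to obtain the positive fraction, p. Recruit about 50 ÷ p patients, allowing extra for dropout and for uncertainty in p.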